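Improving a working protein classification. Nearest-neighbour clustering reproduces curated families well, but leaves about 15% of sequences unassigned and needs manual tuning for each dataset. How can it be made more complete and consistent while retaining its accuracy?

I would replace the single tuned neighbour count with a staged sweep, then add a conservative profile search for the leftovers. Compact families separate best with few neighbours, while divergent ones need more, so one value rarely suits a whole dataset. Simply reclustering at a larger K can spoil assignments that were already right, probably because the extra links blur family boundaries.

Build mutual-neighbour graphs at K of about 5, 10, 20, 40 and 80 from one similarity search. Starting from the smallest K, freeze the stable clusters as cores, represent each by its most central member, and use larger K only to attach unassigned sequences or form new families among them. This adds coverage without merging families that were already right, though it also preserves early mistakes. Collapse near duplicates at about 90% identity first so that they do not fill the neighbour lists, and split multidomain proteins where possible, since they bridge unrelated groups.

Next, align each core, build a profile HMM and search the remaining sequences with HMMER. Reasonable starting rules are an E-value below 1e-5, at least 70% profile coverage and a clear lead over the second-best family, perhaps 10 to 20 bits. Keep these additions out of the profiles initially, so that one mistake cannot recruit others.

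Calibrate the rules once on several curated datasets, then freeze them and test on others, holding out whole groups of close relatives. Compare against fixed-K runs, since the benefit of staging depends on the algorithm and data. Report accuracy separately for the original assignments and the additions, because an overall figure can hide either poor new calls or damage to old ones. Before building anything, inspect about 100 unassigned sequences. Good hits without mutual links favour the sweep, weak hits favour profiles, and fragments call for better gene models.

If you want less custom code, try MCL with inflation between about 1.4 and 4, or HDBSCAN if uneven family density is the main difficulty. For very remote relatives, compare predicted structures with Foldseek, which supports superfamily placement better than precise function. Some sequences will have no relatives in the dataset and should stay unassigned.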